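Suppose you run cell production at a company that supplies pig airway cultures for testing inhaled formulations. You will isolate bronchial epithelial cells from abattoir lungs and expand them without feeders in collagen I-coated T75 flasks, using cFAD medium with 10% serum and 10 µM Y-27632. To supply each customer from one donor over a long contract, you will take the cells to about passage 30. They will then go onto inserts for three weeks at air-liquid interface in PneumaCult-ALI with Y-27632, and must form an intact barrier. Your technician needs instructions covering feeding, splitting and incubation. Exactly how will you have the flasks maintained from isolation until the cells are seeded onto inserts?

Thirty passages means months in flasks, so I need to think about what separates a customer's first delivery from the last. Donor, coating and medium stay the same, while divisions, damage and selection accumulate. Y-27632 should keep basal cells multiplying, but good growth does not tell me they will still seal an insert.

Serum could favour fibroblasts, although vigorous epithelial growth in cFAD with the inhibitor makes takeover less likely. Crowding encourages squamous differentiation, which timely splitting handles. Abattoir contamination is mainly an early problem, covered by the usual antimicrobials. Pigs run warmer than 37 °C, but their cells grow well at that temperature. None of this calls for anything unusual.

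What every flask would share unnoticed is the incubator gas. Room-air oxygen seems natural for an airway, and for a short expansion I would accept it. Yet basal cells normally sit mostly quiescent beneath other oxygen-consuming cells, whereas mine will divide continuously as a thin sheet without feeders. Cumulative oxidative stress could erode their ability to differentiate and form junctions, and comparing sister flasks would reveal nothing because all would have aged alike.

Could lowering oxygen do harm instead? Hypoxia impairs ciliated differentiation, but that happens on the inserts, which can have ordinary air. During expansion I want the cells to stay basal, and shallow medium over subconfluent cultures limits oxygen starvation.

I will have flasks kept at 3% oxygen, 5% CO2 and 37 °C, humidified, from isolation until insert seeding. Feed 12 mL of cFAD with 10% serum and 10 µM Y-27632 every two days. Trypsinise at 70–80% confluence and split 1:5 onto fresh collagen I. Late-passage barrier failure after expansion in room air is an unproven risk, and I am moderately confident that low oxygen is the better choice.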